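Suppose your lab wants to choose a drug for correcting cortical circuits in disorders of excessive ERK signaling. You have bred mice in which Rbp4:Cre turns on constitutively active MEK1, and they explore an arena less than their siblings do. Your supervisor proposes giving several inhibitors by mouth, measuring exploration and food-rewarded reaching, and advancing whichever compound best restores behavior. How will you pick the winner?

This driver switches on MEK1 in the liver too, leaving it enlarged. A compound could therefore restore exploration by treating the liver, and you would advance it for the wrong reason. That possibility is untested, so confirm any winner in mice with brain-restricted activation before claiming layer V rescue. And don't diet these animals for reaching, because even mild restriction can bring sickness and death. Take every group's food away for two to four hours, piloting two first, test for five minutes once a day, then return it and watch their condition daily.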